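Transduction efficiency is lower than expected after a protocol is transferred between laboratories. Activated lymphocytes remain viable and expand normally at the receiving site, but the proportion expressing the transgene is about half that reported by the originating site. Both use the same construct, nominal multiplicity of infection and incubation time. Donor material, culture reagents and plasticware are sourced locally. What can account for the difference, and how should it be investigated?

The likeliest explanation is that the same nominal multiplicity of infection is delivering a different effective dose. Titre depends on the cell line and assay used, and falls with warming in transit or repeated thawing. Volume matters too, since the same virus in a deeper layer of medium reaches fewer cells. Titrate both stocks in one functional assay, use single-thaw aliquots, and match cell density, volume and well format.

Next comes activation. Normal expansion does not show that cells were equally permissive when the vector was added. With VSV-G lentivirus, entry depends largely on the LDL receptor, which rises after stimulation, so different activation reagents, serum or timing can matter. Match these, typically transducing T cells 24 to 48 hours after stimulation, and compare cell size and CD25 at that point.

Plasticware and unwritten handling details follow. RetroNectin should be coated on non-tissue-culture-treated plates, and spinoculation should be matched in g rather than rpm, at the same temperature. Watching each other perform the protocol, even by video, often exposes the discrepancy. Donor variation can also produce a twofold gap, but is less convincing if every local donor is low.

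Start by exchanging raw flow files and confirming the same staining and readout day, since early measurements can be inflated by carried-over protein or unintegrated vector. Then have the originating site send frozen cells from a known donor, its vector, medium, activation reagents and plates. Run that complete set beside the local set, swapping vector, cells and reagents one group at a time, in duplicate at three doses. Read expression five to seven days later.

Whichever swap reproduces the drop identifies the group to investigate. If the complete imported set also underperforms, look at handling, equipment or shipping. Similar vector copy numbers despite different percentages point towards expression or detection.

If no single cause emerges, several small differences are probably adding up. Set the dose by titration on local lymphocytes, and keep a frozen reference donor for future runs.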